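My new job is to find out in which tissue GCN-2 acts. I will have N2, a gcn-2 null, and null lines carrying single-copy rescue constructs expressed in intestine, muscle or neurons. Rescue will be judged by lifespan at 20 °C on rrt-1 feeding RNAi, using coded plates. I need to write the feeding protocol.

I can only see rescue if there is a gap to close, and I am creating that gap by depleting something essential. Protection probably works against moderate depletion and fails against severe depletion, so pushing harder can remove the gap altogether.

If I copy the usual 1 mM IPTG induction, N2 and the null will die equally early. Even a perfect rescue construct would then look useless.

I'll therefore titrate for partial knockdown on those two strains first. I'll try 0.25 mM, flanked by 0.1 and 1 mM, with three hours of induction, constant bacterial density and plates provisionally matched to the cultures. Feeding will start at late L4. I want N2 to live about 15–20% less than on empty vector, with the null clearly below it. Once a dose gives that separation, I'll fix it and bring in the rescue lines.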